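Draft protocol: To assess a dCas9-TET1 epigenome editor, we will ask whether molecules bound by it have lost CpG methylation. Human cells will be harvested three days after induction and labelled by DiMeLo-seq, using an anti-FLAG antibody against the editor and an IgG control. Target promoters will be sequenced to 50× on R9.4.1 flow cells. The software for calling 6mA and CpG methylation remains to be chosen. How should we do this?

Comments: Your record of binding will lie directly beside the change you hope to detect, and one signal must reveal both. Under those conditions, a tool that advertises both measurements may still confuse them, probably because their joint signature is unfamiliar.

The 6mA that identifies editor-bound molecules also alters the current at their CpGs. Miscalls would therefore fall on the molecules that matter most, and, since their direction is unknown, could either flatter the editor or hide its effect.

Avoid the tempting choice of Megalodon's all-context model for CpGs, because it loses much of its accuracy on adenine-methylated reads. Hidden Markov model callers stay accurate even when they ignore 6mA.

1. Basecall with Guppy's high-accuracy model and align with minimap2.
2. Call CpGs with Nanopolish or nanoHiMe. Score log-likelihood ratios ≥ 1.5 as methylated and ≤ −1.5 as unmethylated, excluding the rest.
3. Call 6mA separately with nanoHiMe in roughly 50-bp windows, starting at a threshold of 32 and adjusting against IgG.
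4. Join the calls by read and position, then compare bound with unbound molecules, checking any apparent loss with an independent assay, because TET1 also produces 5hmC and further oxidised cytosines that neither caller models.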